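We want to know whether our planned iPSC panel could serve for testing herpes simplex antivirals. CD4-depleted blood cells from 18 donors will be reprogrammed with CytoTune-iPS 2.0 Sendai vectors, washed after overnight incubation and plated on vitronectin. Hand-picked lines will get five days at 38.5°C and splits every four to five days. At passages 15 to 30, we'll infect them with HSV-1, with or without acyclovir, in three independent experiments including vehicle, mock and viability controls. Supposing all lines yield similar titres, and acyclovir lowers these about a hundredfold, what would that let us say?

Sendai vectors replicate as RNA in the cytoplasm and do not integrate. The CytoTune 2.0 vectors lack the fusion gene, so they cannot spread between cells, and they carry temperature-sensitive mutations that favour their loss as the cells divide. Could enough remain to disturb an HSV infection? That would be a reasonable concern in the first few passages, but most clones lose the vector by roughly passage 10. Yours will have been picked, heat-treated and grown for roughly two to five months. An occasional line might retain some, which routine clearance RT-PCR would pick up, but that would not explain consistent results across 18 donors. Any residue would also be shared by each line's drug and vehicle wells.

You could therefore say that the panel supports productive HSV-1 replication and reproducibly detects the effect of a standard antiviral. With viability preserved, a hundredfold fall means about 99% less infectious virus through antiviral action, consistent with acyclovir being activated by viral thymidine kinase and blocking the viral DNA polymerase. Similar titres would indicate no large donor differences in permissiveness under your infection conditions.

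That is good grounds for using these lines to test compounds against lytic HSV-1 replication in undifferentiated iPSCs, with acyclovir as the positive control. You can then move on to dose-response curves to rank candidates by potency and selectivity.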